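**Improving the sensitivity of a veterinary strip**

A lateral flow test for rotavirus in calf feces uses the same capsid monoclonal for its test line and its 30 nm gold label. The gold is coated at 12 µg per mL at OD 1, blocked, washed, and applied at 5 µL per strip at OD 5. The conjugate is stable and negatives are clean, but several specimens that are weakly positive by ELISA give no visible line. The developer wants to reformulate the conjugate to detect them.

The instinctive response is to add antibody or gold, but either can make this line weaker. Conjugate binds virus throughout migration, while the capture antibody has only a brief chance at whatever epitopes remain. Weak specimens should be the most easily masked, and a stable, washed conjugate and a multivalent capsid are no assurance against it.

Simply cutting the dose is also a guess. Certain strips perform best near OD 0.5, and others keep improving until background appears at OD 4–6. The essential step is to vary loading and dose jointly, upward and downward.

1. **Find the reference loading.** Titrate antibody onto OD 1 gold, add salt, and identify the least that preserves an A540/A620 of about 3.
2. **Prepare four conjugates.** Use 0.5, 1, 1.5 and 2 times that minimum, adding levels if these do not straddle the present loading. Block, wash and examine each spectrum for aggregation.
3. **Build the full grid.** Dispense each conjugate at OD 0.5, 1, 2, 4, 6 and 8, always in 5 µL. Record nominal antibody per strip as loading × OD × volume. The present design contains 12 × 5 × 0.005 mL, or 0.3 µg.
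4. **Run the strips.** Use at least duplicate positives and blanks, including a weak positive in fecal extract. Chart intensity and background across the grid.
5. **Choose a condition.** Take the strongest stable one with clean blanks, and extend the grid if it is outermost. Too little gold will eventually limit signal.
6. **Refine if needed.** Try a heavier capture line or a different running buffer.
7. **Interpret the trends.** Fading with added detector at constant antigen points to masking. Strengthening on specimen dilution points to antigen excess or matrix interference.

Masking is inferred from limited line intensity evidence, and results vary among laboratories. Confirm any gain in detection limit by running both formulations on replicated serial dilutions.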